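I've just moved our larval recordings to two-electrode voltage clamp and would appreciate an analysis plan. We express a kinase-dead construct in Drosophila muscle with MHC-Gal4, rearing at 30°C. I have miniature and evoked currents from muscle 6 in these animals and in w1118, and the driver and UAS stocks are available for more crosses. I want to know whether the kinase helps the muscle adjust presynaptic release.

The natural first move is to compare with w1118, then add a driver control and insist on a difference from both. Either approach can mislead. A muscle driver at 30°C can itself cut quantal size by over a third and lift quantal content by about half. If your construct blocks that increase, release could look just like w1118. Clamping changes the readout, but the larvae still carry the driver.

1. Set up w1118, heterozygous driver, UAS-only and experimental animals side by side at every temperature. Favor 25°C if the construct expresses well enough. Should you add RNAi, put a neutral hairpin in the driver control.
2. Estimate each junction's quantal content as mean evoked current divided by mean miniature current, at the same holding potential.
3. Begin with driver versus w1118, which reveals how far your baseline has shifted.
4. Let construct versus driver decide whether there is an effect. UAS-only versus w1118 tests for leak and insertion effects.
5. Normalize miniature amplitude and quantal content to the driver, calling them m and q. If m drops, full compensation gives q ≈ 1/m and preserves the evoked current. Values between 1 and 1/m are partial, and q ≤ 1 shows no further compensation.
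6. If miniatures stay driver-sized while quantal content approaches w1118, keep both lost compensation and reduced basal release as explanations.
7. Confirm any failure at 25°C, checking that expression survives cooling. Receptor impairment plus heat can stop compensation regardless of your kinase. You also need a comparable receptor impairment that does compensate under your conditions, along with input resistance and bouton counts, since warmth can reduce both.

The sizes I gave come from limited voltage-recording evidence, and the mechanism is unknown. Your currents may shift by a different amount, so determine the offset and temperature ceiling on your rig.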